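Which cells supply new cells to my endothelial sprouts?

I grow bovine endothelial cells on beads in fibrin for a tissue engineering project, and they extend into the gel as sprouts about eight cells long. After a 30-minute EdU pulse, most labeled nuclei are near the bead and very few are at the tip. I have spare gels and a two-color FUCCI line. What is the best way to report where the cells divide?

Best answer: Count mitoses at each rank from the tip, and score S and G2 separately. In invading strands, cells can copy their DNA at the rear and then move forward during G2. The tip may therefore divide most while labeling least. Your FUCCI line could conceal this, because S and G2 share a color.

Stain for EdU (S), phospho-histone H3 (M), cytoplasmic cyclin B1 without phospho-histone H3 (G2), and Ki-67 (cycling). Report the raw mitotic fraction as your estimate of relative divisions per cell. Also plot G2/S and M/Ki-67, which should be flat if cells stay put and phase lengths are uniform. A rise toward the tip suggests drift.

Next, give your spare gels pulses of 15 to 120 minutes and fix at once. With drift, the youngest G2 cells, which carry EdU, resemble the S profile, while older, unlabeled ones sit farther forward.

The evidence comes largely from cancer models and differs between labs, so test your sprouts by filming them and counting divisions per cell-hour at each rank.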